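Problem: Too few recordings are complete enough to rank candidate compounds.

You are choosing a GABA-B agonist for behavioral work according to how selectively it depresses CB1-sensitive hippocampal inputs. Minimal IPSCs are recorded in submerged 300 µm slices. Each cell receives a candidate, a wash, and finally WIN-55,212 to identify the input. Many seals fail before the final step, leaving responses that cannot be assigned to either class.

Cause: WIN is scheduled last because prolonged exposure reverses poorly, but identification does not require full suppression.

Remedy: Move it first and shorten it. With perfusion at 10-12 ml/min and 32 °C, apply 1 µM for 2 minutes and look for an averaged dip beyond baseline variation. Allow approximately 5 minutes of washout, omitting CB1 antagonists because they occupy the receptors. Add the candidate only when amplitude is steady at baseline again.

Check: This timing is only lightly validated, so pilot it. If suppression persists, classify by depolarization-induced suppression of inhibition instead.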